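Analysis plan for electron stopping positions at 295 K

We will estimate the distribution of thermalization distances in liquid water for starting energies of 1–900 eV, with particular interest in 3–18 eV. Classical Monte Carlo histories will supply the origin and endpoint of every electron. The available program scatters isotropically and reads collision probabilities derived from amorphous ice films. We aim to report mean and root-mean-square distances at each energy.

Our main window lies below 20 eV, where ice elastic data with isotropic scattering most clearly exceed the distances inferred from radiolysis. We will not apply a constant correction, because matching radiolysis that way leaves low and high energies poorly reproduced.

The primary model will use the better-fitting liquid-derived elastic mean free paths and matched angular distributions, with σ = 1/(nλ) and n = 33.4 molecules per nm³. Inelastic inputs will remain unchanged.

As results are mixed across laboratories, we will repeat the calculation with ice elastic data. Both versions will run with and without assumed transient anion capture, which also reduces distances at 5–15 eV. Benchmarks will be photoinjection distances below 2.5 eV, the 6.9–8.3 nm radiolysis root-mean-square radius at 8.0–14.1 eV, and approximate continuous-slowing-down ranges above several hundred eV. The radiolysis comparison will use electron–partner separations, including local ejections. Tuned matches will not count as validation.

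Failure of both versions will prompt review of energy loss, capture and distance definitions. If ice fits every regime, we will retain it and report the sensitivity. If it overshoots and liquid improves agreement, we will report the liquid-data distances.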